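Unrelated cells often use the same genes, so a label validated in one place or at one age may pick out extra populations elsewhere.

Take a mouse driver used to target thalamic neurons for destruction. Its fluorescent map at one week omits deep cortex, yet at birth it labels cells there too. Treatment at birth depletes them, probably directly. Discovering this requires surveying everything labelled under the conditions of use.

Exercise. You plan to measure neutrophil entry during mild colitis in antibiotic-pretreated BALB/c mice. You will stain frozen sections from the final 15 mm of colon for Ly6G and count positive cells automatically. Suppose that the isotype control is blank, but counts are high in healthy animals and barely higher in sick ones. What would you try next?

Solution. As with the driver, one label is being equated with one population, so any second population is silently included. The blank isotype control cannot exclude this. Neutrophils match the intended thalamic targets, and epithelium matches the overlooked cortex. A large epithelial count would bury a modest influx, suggesting that little had happened.

Here the deciding variable is position along the gut, where in the brain it was age. Distal colonocytes express Ly6G strongly in healthy mice, and proximal epithelium shows little or none.

Stain healthy proximal, healthy distal and inflamed colon with Ly6G, EpCAM, neutrophil elastase and DAPI. Expect rows of Ly6G-positive epithelium distally. Then recount, admitting only cells that have elastase and lack EpCAM, and verify lobed or ring-shaped nuclei in a sample. The healthy count should fall to nearly zero.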